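What else reaches your detector when you load a sample?

Removing human cells from positive blood cultures before nanopore sequencing can leave impure DNA that quickly disables the pores. Carried-over contaminants are probably responsible, and little sequence emerges although microbial DNA is present.

In a competitive antibody test of vaccine potency, the preservative thimerosal follows the sample onto the plate and lowers the signal, possibly by damaging assay proteins. A preservative-free standard escapes this effect. In either case, a weak output reflects interference with detection.

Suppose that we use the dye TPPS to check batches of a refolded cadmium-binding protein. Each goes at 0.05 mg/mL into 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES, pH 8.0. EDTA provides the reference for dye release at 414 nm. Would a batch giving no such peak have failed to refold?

Here too, a clean reference is spared whatever the sample does to the readout. Protein occupies the place of the contaminant or preservative, and dye that of the pores or plate, so a good batch could be rejected. Further purification cannot cure this, because the product itself interferes.

Protein can capture metal-free TPPS and red-shift it until it resembles the cadmium complex at 432 nm. A missing peak therefore cannot establish misfolding. Test batches as follows.

1. Let the 432 nm band form, then add SDS to 0.1% to suppress dye–protein binding.
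2. Verify that cadmium-free TPPS stays at 414 nm with protein and SDS present.
3. Scan each batch from 400 to 450 nm against a protein-free blank.
4. Before rejecting one, use detergent-free calorimetry, since SDS may itself disturb folding.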